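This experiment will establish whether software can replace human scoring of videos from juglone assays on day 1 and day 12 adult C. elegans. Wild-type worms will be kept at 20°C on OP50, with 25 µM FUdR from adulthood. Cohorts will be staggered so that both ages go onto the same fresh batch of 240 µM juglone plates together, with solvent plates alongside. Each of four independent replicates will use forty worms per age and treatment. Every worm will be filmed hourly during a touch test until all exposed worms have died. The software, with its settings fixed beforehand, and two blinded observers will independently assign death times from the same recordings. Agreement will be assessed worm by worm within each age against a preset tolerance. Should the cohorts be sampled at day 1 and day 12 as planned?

The comparison that matters here is between the software and the observers, who all judge the same worm from the same recording. That limits what can mislead me. FUdR can alter stress resistance, and the older worms will have spent much longer on it, which would matter if I were measuring the effect of age on survival. But a worm that lives longer because of FUdR does so for all three scorers. Likewise, any deaths before day 12 leave a selected group, but those survivors are the animals the software would face in real use.

Juglone loses potency in plates, so exposure could vary between replicates. Both ages go onto one fresh batch together, however, and any remaining variation changes when worms die without giving the scorers different evidence. Hourly filming limits the precision of each death time, especially if deaths come quickly. Still, software and observers share that limit, and the claim being tested is only that one can replace the other in an hourly assay.

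Could day 12 worms be too sluggish to score? At 20°C many wild-type worms are still alive at that age, and they generally respond to touch, though some manage only a small movement of the head. Software could miss that and call death early, while doing well on vigorous young adults. That would be a real failure of the method, and this design would expose it, because agreement is assessed within each age and neither the settings nor the tolerance can be adjusted afterwards. The two observers will show whether people also find these worms ambiguous, and the solvent plates will show whether old age alone provokes false death calls. Choosing a younger cohort would make the test easier to pass and leave day 12 scoring untested.

I cannot predict whether the software will pass, but I am confident that this is a fair test of it. I would sample at day 1 and day 12 as planned.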